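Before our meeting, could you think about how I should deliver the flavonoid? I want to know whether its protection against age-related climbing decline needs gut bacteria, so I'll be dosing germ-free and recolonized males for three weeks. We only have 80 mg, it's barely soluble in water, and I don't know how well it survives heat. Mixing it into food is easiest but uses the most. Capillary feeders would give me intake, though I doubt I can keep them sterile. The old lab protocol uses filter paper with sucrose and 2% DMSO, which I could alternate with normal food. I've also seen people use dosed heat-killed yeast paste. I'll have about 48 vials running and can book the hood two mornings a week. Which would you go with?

I'd mix it into a thin layer of complete food poured over sterile agar. That gives continuous dosing, uses little compound and fits your two hood mornings.

Your 80 mg should go further than you think. Six sets of 48 vials at 1 mL each is about 290 mL, and only half is dosed if the rest are controls. Assuming a molecular weight near 300, that takes about 4 mg at 100 µM or 22 mg at 500 µM, leaving enough for a pilot and a repeat.

Keep DMSO at 0.25% or less, matched across doses and vehicle controls, because germ-free flies can be less tolerant of it. For 500 µM, make a 200 mM stock if it dissolves fully, pass it through a small PTFE filter and freeze aliquots. If you can only reach 100 mM, cap the dose at 250 µM. Stir it into autoclaved food at 45 to 50°C and dispense promptly over 1% agar, which stops the layer drying. Prepare it weekly and store it cold and dark. If you have HPLC access, check recovery after pouring and after four days at 25°C.

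Here is how I'd rank the alternatives:

- Heat-killed yeast paste is the fallback if the compound is heat sensitive or won't dissolve, since you can mix it in cold. Give controls the same paste, and plate it to check sterility.
- Capillary feeders are useful for a separate 24-hour intake check in both groups, where sterility is more manageable.
- I'd skip the filter paper protocol. Alternating with sucrose adds intermittent protein restriction, and 2% DMSO is near levels that can kill germ-free flies, so it could mimic the bacterial dependence you're testing.

First, pilot untreated food, vehicle and two doses in both groups. Adding bacteria back doesn't guarantee solvent tolerance, so lower the DMSO if vehicle reduces survival or climbing in either. Check that controls have measurably declined by three weeks, because some strains need four or five. For the main run, use 12 vials per group plus a few untreated vials per microbial condition, test climbing at the same time of day, and analyze the treatment by colonization interaction with vial as the replicate. Plate flies from both groups too, since flavonoids can suppress the bacteria you added.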